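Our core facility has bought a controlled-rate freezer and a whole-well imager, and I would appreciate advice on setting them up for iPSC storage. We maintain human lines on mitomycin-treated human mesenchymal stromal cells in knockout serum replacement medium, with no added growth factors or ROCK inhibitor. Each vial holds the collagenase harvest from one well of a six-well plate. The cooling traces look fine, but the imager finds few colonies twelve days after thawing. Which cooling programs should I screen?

Each colony in your images began as a cell or fragment that survived, attached and grew. The count therefore reflects both survival and how many separate starters entered the vial. Collagenase supplies relatively few. That may explain why, on your feeders without bFGF, freezing single cells can yield more colonies despite poor survival per cell.

Hold the cooling program fixed and test the harvest first.

1. Harvest half of a set of matched wells as usual.
2. Rinse the others with PBS and give each 1 ml of Accutase at 37°C until easily dispersed, roughly nine minutes.
3. Triturate gently, dilute with 4 ml of medium, strain, count, and pellet for five minutes at 200 × g.
4. Freeze both sets together in DMSO, one well per vial.
5. Thaw into triplicate wells of fresh mesenchymal feeders. Omit bFGF throughout, because it reduces recovery in this system.
6. At day 12, image undifferentiated, alkaline phosphatase-positive colonies. Report the mean count divided by the vial fraction seeded per well.

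Support for this is modest, so let your counts decide. Verify pluripotency markers and karyotype before releasing vials.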